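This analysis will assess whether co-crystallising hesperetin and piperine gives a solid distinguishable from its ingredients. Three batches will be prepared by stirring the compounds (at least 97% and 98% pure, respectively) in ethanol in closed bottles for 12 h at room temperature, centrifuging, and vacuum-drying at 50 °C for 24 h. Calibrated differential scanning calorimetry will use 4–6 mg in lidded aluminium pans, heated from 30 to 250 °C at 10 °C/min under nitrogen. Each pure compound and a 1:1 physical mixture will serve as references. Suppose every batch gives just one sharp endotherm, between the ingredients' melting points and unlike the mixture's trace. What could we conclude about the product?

Piperine melts near 130 °C and hesperetin near 230 °C. A simple mixture should begin melting at a eutectic at or below piperine's melting point, so a lone sharp peak between the two cannot reasonably be a eutectic. Impurities of 2–3% could broaden a peak or shift it a few degrees, but could not explain this pattern.

Lattice ethanol or water deserves consideration, since it can survive vacuum drying. Roughly, a 5 mg sample melting at 100 J/g absorbs 0.5 J. One ethanol per pair of molecules would be 7% by mass and take about 0.3 J to evaporate, and one water would be 3% and take a similar amount. Either should give an obvious additional, usually broad, endotherm. To hide, the solvent would have to remain until above 130 °C and escape entirely within the sharp melt, which is unlikely in an ordinary lidded pan. Cocrystal formation during the scan is also unlikely, as it should leave a eutectic or exothermic event.

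The product is therefore a reproducible crystalline phase distinct from both ingredients and their mixture, most likely an unsolvated cocrystal with little free starting material. Diffraction and a composition assay would establish its structure and ratio, and thermogravimetry would confirm the absence of solvent.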